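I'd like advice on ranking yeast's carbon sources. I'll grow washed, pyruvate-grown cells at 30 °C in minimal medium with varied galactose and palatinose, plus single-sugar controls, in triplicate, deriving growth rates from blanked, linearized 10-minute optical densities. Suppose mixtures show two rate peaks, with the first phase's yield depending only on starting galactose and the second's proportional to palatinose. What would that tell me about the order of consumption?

That pattern indicates that galactose is consumed first and palatinose second, with the dip between peaks marking the switch. Two peaks alone could also arise from growth on a sugar followed by respiration of the ethanol produced, but your yields distinguish these explanations. If ethanol from galactose drove the second phase, its yield would track galactose, whereas yours is proportional to palatinose. Likewise, substantial early consumption of palatinose would make the first yield rise with its concentration, and it does not. You can therefore conclude that these cells grow diauxically, ranking galactose above palatinose and using little palatinose until the galactose is largely gone.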